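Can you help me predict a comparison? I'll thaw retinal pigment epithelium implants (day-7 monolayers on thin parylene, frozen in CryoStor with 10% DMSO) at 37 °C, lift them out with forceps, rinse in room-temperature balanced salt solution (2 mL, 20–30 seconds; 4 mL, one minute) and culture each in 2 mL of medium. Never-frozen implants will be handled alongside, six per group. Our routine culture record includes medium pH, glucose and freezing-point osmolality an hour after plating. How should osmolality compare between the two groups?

Osmolality should be essentially the same in the two groups, with both close to the value for your medium incubated alone. Any true difference should be below the few mOsm/kg by which readings and wells normally vary.

The one thing that could separate them is DMSO carried over with the thawed implants. A 10% solution is about 1.4 M, and a freezing-point osmometer does register it, at about 1 mOsm/kg for each millimolar. To raise 2 mL of medium by a barely convincing 3 mOsm/kg, you would need about 6 µmol, equivalent to roughly 4 µL of undiluted freezing solution reaching the well.

The liquid clinging to the implant can't supply that after two rinses. Suppose, generously, that the implant and forceps carry 10 µL at each transfer. The first rinse dilutes it about 200-fold and the second about 400-fold, before the medium dilutes it another 200-fold. That leaves roughly 0.1 µM. Even if poor mixing made the rinsing a thousand times less effective, it would add only about 0.1 mOsm/kg.

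The rinses are brief, so some DMSO could remain inside the cells, but there is very little volume to hold it. A monolayer roughly 10 µm tall on an implant of, say, 20–50 mm² occupies only 0.2–0.5 µL. If none of its DMSO left during rinsing, it would add at most about 0.35 mOsm/kg to the well. In practice, much will leave, because DMSO crosses membranes readily and the layer is one cell thick. Parylene takes up very little and offers no meaningful reservoir.

Ordinary evaporation will probably move the readings more than any of this, and it affects both groups alike when they are handled together. Expect the two sets of six values to overlap.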